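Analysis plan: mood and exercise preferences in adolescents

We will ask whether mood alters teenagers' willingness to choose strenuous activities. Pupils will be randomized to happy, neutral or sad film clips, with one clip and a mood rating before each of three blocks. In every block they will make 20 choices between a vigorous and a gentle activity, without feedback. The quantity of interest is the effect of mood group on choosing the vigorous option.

Effects will be estimated by block. In adults making compound-generalization choices without feedback, repeated clips keep shifting ratings while their effect on choices fades, so pooling three blocks loses roughly a third to a half of it. Persistence in adolescents choosing activities will therefore be measured from choices, whatever the ratings show.

We will fit a mixed-effects logistic regression with group (happy 1, neutral 0, sad −1), block (0, 1, 2), their interaction and participant random effects. We will report the interaction as the change per block, and the group coefficient, which estimates the first-block effect, as our primary result.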